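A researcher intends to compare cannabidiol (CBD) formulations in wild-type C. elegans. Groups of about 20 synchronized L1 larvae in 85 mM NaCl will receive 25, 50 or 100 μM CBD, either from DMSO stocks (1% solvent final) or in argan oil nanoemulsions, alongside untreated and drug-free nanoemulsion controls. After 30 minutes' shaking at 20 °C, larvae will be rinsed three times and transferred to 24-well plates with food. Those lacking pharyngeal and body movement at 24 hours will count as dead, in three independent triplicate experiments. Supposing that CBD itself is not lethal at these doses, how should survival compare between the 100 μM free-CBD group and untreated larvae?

Survival in the 100 μM free-CBD group should be about the same as in untreated larvae, with nearly all animals in both groups alive at 24 hours.

If CBD itself is not lethal, the remaining difference between these groups is the 1% DMSO used to deliver it. The listed controls do not include DMSO alone, so it is reasonable to ask whether the solvent could kill larvae and make the drug look toxic. For that to happen, 1% DMSO would have to be lethal within a half-hour exposure, and it is well short of that. C. elegans is routinely kept in around 0.5–1% DMSO for days during compound testing. Prolonged exposure in that range can subtly affect development, behaviour or lifespan, but acute killing takes concentrations several times higher. Here the larvae meet the solvent for only 30 minutes, are rinsed three times and then spend a day recovering on food. Any temporary sluggishness should have passed by scoring, and an animal counts as dead only if both pharyngeal and body movement are absent.

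The other conditions are mild and shared. Both groups are shaken in 85 mM NaCl at 20 °C and go through the same rinses and transfer, so any handling deaths should fall on them about equally.

With about 20 larvae per well, a single death changes that well's survival by roughly five percentage points, so a little scatter is expected. Across three independent triplicate experiments, or about 180 larvae per condition, the averages should lie close together, probably at roughly 90–100% survival, with no consistent deficit in the CBD group. The same is expected at 25 and 50 μM, so the free-CBD survival curve should be essentially flat at the untreated level.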